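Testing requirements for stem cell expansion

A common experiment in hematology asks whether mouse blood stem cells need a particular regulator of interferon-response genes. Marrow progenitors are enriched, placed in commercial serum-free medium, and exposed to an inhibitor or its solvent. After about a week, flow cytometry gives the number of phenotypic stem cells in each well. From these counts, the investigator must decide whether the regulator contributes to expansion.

An inhibitor reveals a requirement only when nothing else in the culture meets it. Albumin-containing media such as SFEM encourage differentiation and inflammatory cytokine release, which may substitute for basal interferon signaling. Dose escalation leaves that environment in place. A pathway should therefore be tested in low-inflammation polyvinyl alcohol (PVA) medium before being declared dispensable.

**Culture.** Every donor supplies four arms: solvent and inhibitor in each medium. The albumin-free formulation is F-12 containing 0.1% PVA, insulin-transferrin-selenium-ethanolamine, SCF at 10 ng/ml and TPO at 100 ng/ml. Grow Lin−cKit+ cells on fibronectin under 5% oxygen, starting at 100,000/ml. Renew two-thirds of the medium, including treatment, every two to three days.

**Controls.** Establish the minimum effective concentration in PVA and corroborate it with another inhibitor. Include a treatment that restricts growth in both media, such as APEX1 nuclease inhibition. Document the environmental difference through lineage staining and supernatant CCL5, IL-1β and IFN-β.

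**Analysis.** Record absolute Lin−Sca-1+cKit+CD150+CD48− numbers on days 3 and 7, because frequency can conceal a loss. With R defined as inhibitor count divided by solvent count, test whether the within-donor difference log(R in PVA) − log(R in SFEM) departs from zero. A negative difference indicates greater sensitivity in PVA.

**Mechanism.** Supplement both PVA arms with IFN-γ, initially at 160 ng/ml, and express each relative to its unsupplemented control. Compensation predicts a selective benefit to inhibited cells. Interferon raises Sca-1, so also gate on EPCR+CD34− cells. Compare interferon-response transcripts across media. Suppression restricted to PVA could reflect compensation or reduced drug exposure in SFEM, which free-drug or target-engagement assays can distinguish.

**Limits.** The medium effect is better established than its cause, and it may not extend to other pathways, human cells or dormant cells in vivo. Conclusions are medium-specific, and functional claims require transplantation.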